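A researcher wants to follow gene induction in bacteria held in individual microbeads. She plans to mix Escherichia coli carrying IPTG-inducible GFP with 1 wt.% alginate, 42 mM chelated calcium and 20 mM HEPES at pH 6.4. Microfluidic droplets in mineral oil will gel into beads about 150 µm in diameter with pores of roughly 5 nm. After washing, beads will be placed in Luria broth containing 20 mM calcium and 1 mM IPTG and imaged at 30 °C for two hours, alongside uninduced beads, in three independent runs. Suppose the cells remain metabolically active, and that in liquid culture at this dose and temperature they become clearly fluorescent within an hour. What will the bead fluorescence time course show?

The obvious expectation is that induced beads will turn green on about the same schedule as the liquid culture. That would fail if the gel held back the inducer or deprived the cells of the oxygen that GFP needs to mature.

IPTG, however, is only about 1 nm across and uncharged, so it passes easily through 5 nm pores in a gel that is about 99% water. With a bead radius of 75 µm and a diffusion coefficient of roughly 500 µm² per second, it reaches the centre in something like ten seconds. Oxygen diffuses faster still and should be adequate over this distance at ordinary cell loadings. Both are quick compared with the tens of minutes needed to make and mature GFP.

The expectation therefore holds. After a short lag, fluorescence should rise in cells throughout the induced beads, becoming clear by about an hour and continuing to increase to two hours, while uninduced beads remain at or near their low basal level.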